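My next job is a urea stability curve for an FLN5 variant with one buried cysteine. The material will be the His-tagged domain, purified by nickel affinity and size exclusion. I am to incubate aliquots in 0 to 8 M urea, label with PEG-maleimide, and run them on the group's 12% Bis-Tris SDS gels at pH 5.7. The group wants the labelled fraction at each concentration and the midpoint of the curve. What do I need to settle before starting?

First, can I expect straight rows of bands? FLN5, urea and this gel bring to mind the stalled ribosome complexes, whose peptidyl-tRNA runs lower after incubation at intermediate urea, even in SDS. With those I would load an RNase A-digested portion alongside and move my boxes in every lane. But that shift depends on an attached tRNA, and my material is the purified domain. It has none. Each species should run level, and a digest would tell me nothing. There are no ribosomes to dissociate either, so I have no reason to stop fitting at about 3 M.

The ordinary procedure will do, then.

1. I'll make fresh urea solutions in one buffer, keeping them free of thiols that would consume the maleimide.
2. I'll add equal amounts of protein and let every tube equilibrate at the same temperature.
3. I'll label each with the same PEG-maleimide concentration for the same time, then quench with excess DTT.
4. I'll load equal amounts in urea order, with a marker and a lane of protein that has never met the reagent.
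5. After staining, I'll image without saturation and set one row of boxes across the unlabelled band and another across the slower, PEGylated band, making sure each encloses its band.
6. I'll subtract local background and calculate labelled signal divided by the sum of labelled and unlabelled signal.
7. I'll plot that fraction against urea and fit the transition over the whole range. I'll report the midpoint with the labelling time, since longer labelling captures more transient opening.

If a row comes out crooked, I'll look at the gel and the run. If a band appears beneath the full-length unlabelled protein, I'll suspect proteolysis or truncation and check the stock. I'm going ahead with one lane per concentration and two straight rows of boxes.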